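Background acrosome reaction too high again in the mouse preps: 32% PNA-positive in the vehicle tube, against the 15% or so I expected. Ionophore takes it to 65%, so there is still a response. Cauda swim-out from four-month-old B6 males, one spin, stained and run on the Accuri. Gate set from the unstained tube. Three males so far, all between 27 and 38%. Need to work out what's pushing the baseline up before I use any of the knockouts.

My best bet is that you're counting dead sperm, since you don't mention a viability dye and PNA enters damaged cells. Add PI at about 5 µg/mL for the last five minutes, compensate with single stains, and score PNA in PI-negative sperm only. If the baseline falls to around 15%, you have your answer.

Next is the gate. Intact sperm bind some PNA, so an unstained tube puts the threshold too low. Overlay your existing vehicle and ionophore files and move it to the valley between the dim and bright populations. If they merge, titrate the PNA down.

If live cells still read high, suspect handling. Split one male's swim-out into unspun and spun portions (about 300 g for five minutes), using wide-bore tips and keeping everything at 37°C. If unspun is lower, drop the spin. Include time zero and a no-vehicle tube too. A rise with time alone suggests spontaneous reaction, so shorten any capacitation step to about an hour. A rise only with vehicle calls for fresh DMSO at 0.1% or less.

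In capacitating medium, motile sperm can also clump and get gated out, leaving dead, reacted cells overrepresented. If you see clumps and the PI-negative percentage is well below motility, try a fixable viability dye, then fix and disperse with Accumax, checking against motility that this works in mouse.

Should the baseline stay high, count 200 sperm on Coomassie-stained smears. If those agree and viability is good, this may be your real baseline. Run knockouts alongside same-day wild-type littermates and report both spontaneous and induced values.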